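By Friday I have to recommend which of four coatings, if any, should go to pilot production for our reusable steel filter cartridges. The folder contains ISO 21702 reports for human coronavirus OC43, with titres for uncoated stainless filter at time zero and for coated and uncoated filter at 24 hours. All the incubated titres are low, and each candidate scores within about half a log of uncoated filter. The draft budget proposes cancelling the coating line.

I'll recommend postponing the decision until we have retested with a plastic reference and, if the steel proves active, a short drying exposure. Stainless filter alone can reduce recoverable OC43 by some four logs during a wet day. Against that background, useful and useless coatings can both score near zero, and we might cancel a good product.

First, I'll check the uncoated titres against the detection limit and the standard's minimum recovery. A fall from time zero well beyond 1 log is a warning, although it cannot tell me whether steel or natural decay was responsible.

Second, I'll request a repeat that includes at least three empty sterile plastic dishes, with the same inoculum, cover film, incubation and recovery as the filters. Uncoated pieces recovered immediately will supply the baseline.

Third, I'll take mean log₁₀ titres per cm² for baseline (U₀), plastic (P), uncoated (U) and each coating (C). My table will show decay (U₀ − P), steel activity (P − U), article activity (P − C) and the standard reduction (U − C). I'll flag P − C as outside the standard and possibly due in part to exposed metal.

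Fourth, I'll compare U with P. If they are close and comfortably measurable, the standard scores can decide. If both have collapsed, we need a shorter exposure. If U is far lower, we move to drying.

Fifth, for that test we'll place 75 µL on 2.5 cm coated and bare squares and on plastic, leave them uncovered in the safety cabinet until dry, about three hours, then recover and titrate. I'll rank candidates by U − C only after confirming that U stays near P.

A coating could earn its cost on drying droplets while adding nothing when wet, so the choice must reflect service conditions. My memo will also say that lower recovery may include trapped virus, that evidence for the steel effect is narrow, and that each other virus needs its own check.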